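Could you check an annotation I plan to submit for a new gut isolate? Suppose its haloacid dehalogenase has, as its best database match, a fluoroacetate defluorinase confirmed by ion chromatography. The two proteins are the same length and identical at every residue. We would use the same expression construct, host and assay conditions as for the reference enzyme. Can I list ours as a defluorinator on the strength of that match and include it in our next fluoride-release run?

Yes. Borrowing a relative's annotation becomes risky when the proteins differ. Defluorinating and nondefluorinating haloacid dehalogenases share clades, and even a matching active site can mislead, since residues elsewhere help determine defluorination in at least one homolog pair.

Your protein matches from the first residue to the last, and you will produce and test it the same way. It is the same enzyme, so a predictive model would have nothing to add. Transfer the fluoroacetate annotation, cite the reference protein as your evidence, and put it in the run.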